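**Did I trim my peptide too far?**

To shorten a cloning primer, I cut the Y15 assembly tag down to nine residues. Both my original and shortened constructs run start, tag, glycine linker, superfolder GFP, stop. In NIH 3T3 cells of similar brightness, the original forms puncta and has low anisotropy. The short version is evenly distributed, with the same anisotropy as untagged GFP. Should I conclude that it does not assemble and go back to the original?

**Best answer**

Readings like these arise because assembly brings fluorophores close enough to exchange energy, which depolarizes their emission. Larger assemblies also show up as puncta. Protein that remains dispersed gives an even glow and keeps its usual anisotropy.

A sound tag can give that negative pattern when it sits at the extreme C-terminus, and then moving it or adding HA is worthwhile. Both of yours are at the N-terminus, so that explanation is excluded. Invisible clustering, as happens with monomeric cargo, would still lower anisotropy, and your original shows that this cargo can form puncta.

Your conclusion is therefore right. Return to all fifteen residues, since tags of eleven or fewer are expected to stay diffuse in cells.

Process the data as usual. Take untransfected-cell background off the parallel and perpendicular intensities, then report r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G as the detector correction. For biochemical confirmation, spin down lysates and check that the shortened fusion stays largely soluble while much of the original sediments.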